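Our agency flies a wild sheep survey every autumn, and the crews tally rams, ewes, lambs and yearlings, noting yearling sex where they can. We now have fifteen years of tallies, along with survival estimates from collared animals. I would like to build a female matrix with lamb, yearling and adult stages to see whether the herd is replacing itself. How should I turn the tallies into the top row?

Begin by merging the ewe and yearling columns. Crews often call yearlings of either sex ewes, at a rate that changes between flights, so lambs per recorded ewe understates adult output. That can take a few percentage points off annual growth and make a steady herd appear to decline.

For each autumn, compute R = lambs / (ewes + all yearlings), including male and unsexed yearlings. Mistaking a yearling for a ewe cannot alter this total.

Next, give the model the same denominator, or recruitment will remain too low. Female lambs equal 0.5 × R × (A + 2Y), with A adult and Y yearling females at that census. Using next autumn's R and annual lamb, yearling and adult survivals, your top row is [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]. The lamb entry is doubled because those animals become yearlings and must also represent their male counterparts. It does not mean that they breed.

The evidence for mislabeling is mostly indirect, so inspect your own sheets. Yearling females should approximate half the previous year's lambs times their survival, and repeated shortfalls are a warning.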